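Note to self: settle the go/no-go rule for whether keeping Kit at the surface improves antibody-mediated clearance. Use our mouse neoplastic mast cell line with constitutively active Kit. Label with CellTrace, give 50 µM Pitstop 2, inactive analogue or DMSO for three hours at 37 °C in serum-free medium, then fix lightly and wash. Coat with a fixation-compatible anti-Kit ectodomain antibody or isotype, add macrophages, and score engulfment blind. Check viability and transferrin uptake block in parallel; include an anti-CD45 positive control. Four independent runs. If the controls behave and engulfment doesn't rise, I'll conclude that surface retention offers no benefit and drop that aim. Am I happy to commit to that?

A rise in engulfment after Pitstop 2 could come from drug injury making the cells more palatable, since three hours at 50 µM without serum is harsh. But injury should show in the viability check and raise uptake of isotype-coated cells too. Fixing and washing limit drug carryover to the macrophages, and blind scoring deals with expectation. A rise specific to anti-Kit would be reasonable grounds to continue.

A flat result is the one that ends the aim, and it has more possible causes. Anti-CD45 would exclude incompetent macrophages, and the antibody's tolerance of fixation makes a destroyed epitope unlikely. Blocked transferrin uptake would show that the drug inhibited endocytosis of the transferrin receptor. It would not show that Kit accumulated at the surface. Constitutively active Kit often sits largely inside the cell, in the Golgi or endolysosomal compartments, and blocking uptake can only retain what reaches the plasma membrane during treatment. That may be very little, and some could be shed or internalised by a route the drug spares. Every listed control could therefore behave while the macrophages see the same amount of antibody in all three arms. You would then drop surface retention without ever having produced it.

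The missing measurement is cheap. Before the four runs, treat and fix cells exactly as planned, leave them unpermeabilised, and measure binding of the same anti-Kit antibody by flow cytometry against isotype. Decide beforehand what increase over the analogue and DMSO would count as useful retention, perhaps a doubling.

Commit to the rule only with that condition added. If surface Kit clears the threshold and engulfment stays flat with working controls, drop the aim for this model. If it does not, hold the macrophage runs and find another way to raise surface Kit, because the idea will still be untested.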